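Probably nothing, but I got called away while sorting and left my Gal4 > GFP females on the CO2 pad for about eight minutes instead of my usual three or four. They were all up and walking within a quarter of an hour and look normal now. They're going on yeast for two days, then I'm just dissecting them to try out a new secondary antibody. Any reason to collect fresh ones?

No, use the ones you have. Eight minutes on a CO2 pad is well within what adult flies tolerate, and yours have recovered normally. Lingering effects matter mainly for behavioural or physiological assays, and shouldn't affect GFP or an antibody test two days later.

Put them on yeast as planned, with a few males if you want plump ovaries. When you stain, leave the primary out of one tube so you can see how much background comes from the new secondary.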